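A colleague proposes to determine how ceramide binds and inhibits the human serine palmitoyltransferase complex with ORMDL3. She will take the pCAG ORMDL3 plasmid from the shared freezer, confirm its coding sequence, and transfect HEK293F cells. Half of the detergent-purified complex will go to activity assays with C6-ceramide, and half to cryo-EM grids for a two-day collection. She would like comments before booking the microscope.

The plan needs one addition, which is to extend the sequence check upstream of the start codon. In this system, a particular 14-nucleotide cloning remnant there makes most ORMDL3 run faster on a gel, apparently lacking part of its N-terminus. The complex assembles, but it ignores ceramide, and its map shows neither the terminus nor the lipid. That would be adequate for the core fold but would defeat her purpose.

If the remnant is present, she should reclone through a restriction site that omits it entirely, while retaining asparagine 2. This restores the full-length band, both densities and inhibition, which should be a little over half at saturating C6-ceramide.

Why would upstream bases shorten a protein? The likeliest explanation is that translation shifts to an internal start, but this is unproven, and construct-dependent proteolysis is also possible. A successful recloning would not distinguish them. The uncertainty has no bearing on her next step, since removal works under either explanation. I recommend booking the microscope once the junction is clean and the complex responds to ceramide.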